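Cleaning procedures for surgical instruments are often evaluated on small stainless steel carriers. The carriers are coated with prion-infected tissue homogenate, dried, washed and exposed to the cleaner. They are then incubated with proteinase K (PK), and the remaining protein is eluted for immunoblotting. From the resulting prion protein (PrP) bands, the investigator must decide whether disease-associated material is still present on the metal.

Base this decision on a comparison with uninfected carriers. In suspension, PK trims disease-associated PrP from about 25–35 kDa to 19–30 kDa. On steel, the bands may simply weaken and stay where they were. Rejecting such lanes as failed digests produces false negatives, because the carriers can still be infectious.

Begin by coating, drying and washing infected and uninfected carriers in the same way. Include both free homogenates, and divide all four materials into digested and undigested portions. A suitable starting digestion is 25 µg/mL PK at 37°C for 30 minutes, with enough shaking to suspend beads. Add reducing sample buffer directly to each tube to retain released fragments, and heat at 95°C for 10 minutes. Load equal carrier equivalents of the supernatant, which must still be handled as infectious. Probe for the PrP core and examine the full-length and truncated regions.

Bound PrP is resistant when four conditions are met:

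1. Both kinds of carrier show PrP before digestion.
2. Digestion clears uninfected carriers and uninfected homogenate.
3. Infected homogenate yields the usual shifted core.
4. Infected carriers retain signal, whether or not it has shifted.

The second condition is what makes unshifted bands interpretable, since it shows that adsorption alone does not protect normal PrP. The starting signal must be strong enough for its loss to mean something, and PK must be titrated if any remains. Infected carriers usually fade somewhat, but no fixed ratio applies.

After cleaning, score unshifted survivors as residual contamination against water-treated and sodium hydroxide-treated references. Confirm activity by adding beads directly to a real-time quaking-induced conversion assay at the highest load that keeps uninfected controls negative. Even with a blank blot, loss of infectivity requires a bioassay.

Support for the unshifted pattern is limited, and its mechanism is unproven. Other strains, surfaces or stronger digestion may give a shift, so use these controls to establish the pattern in each system.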